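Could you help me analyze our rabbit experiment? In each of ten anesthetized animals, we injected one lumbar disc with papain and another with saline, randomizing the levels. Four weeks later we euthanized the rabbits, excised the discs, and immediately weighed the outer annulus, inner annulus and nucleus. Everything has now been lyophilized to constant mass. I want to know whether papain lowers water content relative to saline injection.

Masses like these reflect the water a disc held in the body, plus anything gained or lost before weighing. When isolated discs spend days in medium, control outer annulus can take on extra water, so papain tissue near its native level seems dehydrated. Such experiments need day 0 discs from the same animals. Labs report mixed results on that swelling, so check for it if you ever move to culture.

Your discs stayed inside the rabbits and went straight to the balance. They had no opportunity to swell in medium, and saline is the right comparator.

1. Calculate each sample's water percentage as 100 × (wet − dry)/wet.

2. Subtract saline from papain within each rabbit, keeping the regions separate.

3. Report the mean paired differences, with confidence intervals adjusted for three comparisons.

4. Assay glycosaminoglycan in the dried pieces to confirm enzyme activity, since hydration can miss matrix damage.

Wherever the interval lies wholly below zero, conclude that papain lowered water content relative to saline. You need no additional group.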